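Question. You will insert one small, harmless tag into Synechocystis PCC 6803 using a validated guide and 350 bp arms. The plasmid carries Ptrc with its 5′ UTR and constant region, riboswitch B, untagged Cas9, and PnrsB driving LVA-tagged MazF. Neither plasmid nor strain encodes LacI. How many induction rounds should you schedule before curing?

Model answer. The lack of IPTG in the plan is no problem, since there is no LacI to relieve.

Any system that holds a toxic enzyme in check invites the question of whether enough is made on release. Where output is too low, editing stalls, as it does with PconII, probably because some twenty chromosome copies must be converted.

This plasmid, however, already combines the strong promoter and its leader with the tight switch, an arrangement in which single edits normally segregate in one round. Schedule that one round, on 0.25 mM theophylline for 10–14 days, and genotype green colonies as usual. Then cure on nickel, expecting a quarter to three quarters of colonies to lose the plasmid.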